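In at least one strain of Penicillium digitatum, the antifungal protein AfpB stops growth in shaken flasks far below its microplate minimum inhibitory concentration (MIC), reportedly 4 µg/mL. Added at inoculation, 0.25 µg/mL (MIC/16) leaves no measurable growth at 48 hours, and reportedly so does about MIC/60. Even about MIC/130 cuts biomass by roughly 95% compared with untreated flasks. These cultures start with 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 180 rpm and 25°C.

The usual approach is to take a modest fraction of the plate MIC as a sublethal dose. Added to these flasks at inoculation, that dose leaves you nothing to harvest. Large volume and strong aeration might increase potency, but this is unproven. The protein could instead stick to microplate plastic, making it look weaker there.

1. For continuous exposure in this system, add 0.03 µg/mL (about MIC/130) at inoculation and harvest at 48 hours. Expect about 0.05 g of fresh mycelium per flask, and plan flask numbers accordingly. This dose yields enough for RNA sequencing, but you cannot separate the protein's direct effects from those of stunted growth.

2. For an acute response, a workable recipe is to grow the mycelium for 48 hours, then add 1 µg/mL for 1 or 3 hours. The mycelium looks unchanged, yet hundreds of genes change expression. Some move in the opposite direction under continuous exposure, so the two treatments answer different questions.

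3. With another protein, strain or culture setup, a similar gap is unproven, but allow for one and check before scaling up. Using one protein batch and spore suspension, run your plate MIC alongside four flasks under your final conditions: untreated, MIC/4, MIC/32 and MIC/256. Weigh the mycelium at your planned harvest time. If MIC/4 gives usable growth, dose near that level. If it gives too little while the control grows normally, first try replicated twofold dilutions down from the lowest dose that gave too little, until you get enough mycelium.

Do not expect this potency on oranges, where protection by AfpB is reportedly weak. For flask work, treat pregrown mycelium briefly if you need the acute response. If you need continuous exposure, choose the dose from growth in the flask you will actually use.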